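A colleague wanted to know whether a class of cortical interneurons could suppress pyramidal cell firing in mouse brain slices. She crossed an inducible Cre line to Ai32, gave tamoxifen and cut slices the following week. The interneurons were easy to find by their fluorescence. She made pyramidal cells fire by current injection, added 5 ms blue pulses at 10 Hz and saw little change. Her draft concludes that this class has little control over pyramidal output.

Repeat the experiment at least three weeks after tamoxifen, and show that the light fires the interneurons before drawing any conclusion. Fluorescence can be visible while the photocurrent is still too small to trigger a spike, probably because channelrhodopsin takes weeks to accumulate. The present result may simply mean that no inhibition was recruited.

The revision should proceed in this order.

1. Move the injection earlier if the age of the tissue matters. Dosing at postnatal day 14 permits recording at five weeks.

2. Establish the wait for this line. The three-week guide derives from one spinal driver and may not transfer to cortex. Clamp labelled cells at −70 mV, apply a 500 ms light step and graph peak current against time since dosing. Use the chosen delay in every group.

3. Check what a short pulse can achieve. The voltage change is roughly I × R × (1 − exp(−t/τ)), for photocurrent I, input resistance R, pulse width t and membrane time constant τ. For illustration, 30 pA for 5 ms into 200 MΩ, with τ of 15 ms, moves the membrane by less than 2 mV.

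4. Let labelled cells sit at rest, and record the fraction of pulses that evoke spikes, along with their jitter, at 0.1, 2 and 10 Hz. Use the same slice conditions and illumination as in the suppression test. Even lifelong expression does not ensure that cells follow 10 Hz, and another laboratory's success cannot settle the matter.

5. Test for input to pyramidal cells with ten 5 ms pulses at 0.1 Hz. Look for prompt responses with consistent onset, and seek confirmation of direct contact in tetrodotoxin plus 4-aminopyridine. Do not require them to follow fast trains.

She can then rerun the suppression test at a rate the interneurons sustain. Only then would unchanged pyramidal firing say something about the circuit.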